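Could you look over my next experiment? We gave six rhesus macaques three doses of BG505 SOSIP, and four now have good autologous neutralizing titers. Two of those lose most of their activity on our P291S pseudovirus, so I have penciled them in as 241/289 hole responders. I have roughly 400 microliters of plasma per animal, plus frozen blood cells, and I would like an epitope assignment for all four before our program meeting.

Spend the plasma on a side-by-side mutant panel, and hold off on those two labels. C3/V4 antibodies are also stopped by P291S, so your result could conceal a response next door to the hole. That warning comes from limited guinea pig evidence, and the panel will help show whether it applies to your animals.

1. Set up the parent, S241N, P291S and T465N as separate viruses, along with a glycan 339 knockout and a 357–360 mutant. If volume allows, add the 363 and 392 knockouts and a 396 mutant. Keep T465N, because C3/465 responses usually dominate in macaques.

2. Include established hole antibodies, expecting them to neutralize most C3/V4 mutants, and a broadly neutralizing antibody to catch viruses with altered general sensitivity.

3. Express each titer as 100 × mutant ID50 / parent ID50. Mark anything below 50%, going lower if your duplicates are nearly twofold apart.

4. Judge each animal across the entire panel. Your hole label is supported if S241N reduces activity and the C3/V4 mutants mostly do not, though fusion-peptide antibodies remain possible. If both reduce it, score two possible responses. If only P291S does, write "P291S-sensitive, epitope unresolved."

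5. Start any animal affected at 357–360 or 396 as "C3-region," since both C3 specificities are hit. Move it to guinea pig-type C3/V4 if it needs glycans 339/392 and tolerates S241N. Favor C3/465 if it loses activity on T465N while largely tolerating 241 and 289. Present that cautiously, since T465N also impairs some macaque V1 and interface antibodies, and its ability to distinguish C3/V4 is unproven.

6. Follow up glycan hits with separate asparagine and serine/threonine substitutions, both of which should escape. See whether the implicated residues confer sensitivity on a resistant relative of BG505.

7. Isolate monoclonals from your cells and compare their negative-stain Fab footprints with references. This can reveal fusion-peptide binders and C3/V4 antibodies that the panel misses. Run Fab competition both ways, but remember that blocking can occur without overlap.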